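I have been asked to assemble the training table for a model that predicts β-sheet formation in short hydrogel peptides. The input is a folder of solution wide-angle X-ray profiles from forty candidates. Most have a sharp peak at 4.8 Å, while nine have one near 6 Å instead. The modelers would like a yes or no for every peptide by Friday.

I cannot label those nine "no." Reflections depend on the whole lattice, so obliquely packed strands could remain 4.8 Å apart without giving that peak. The 6 Å spacing might be sheet stacking, although it is below the usual 8–12 Å. False negatives would teach the model the wrong boundary. I will mark them "different packing, β-sheets not excluded" and request infrared spectra of matched, trifluoroacetate-free samples in D₂O, plus cryo-electron microscopy. A strong, narrow band near 1620 cm⁻¹ together with fibrils will earn a "yes."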